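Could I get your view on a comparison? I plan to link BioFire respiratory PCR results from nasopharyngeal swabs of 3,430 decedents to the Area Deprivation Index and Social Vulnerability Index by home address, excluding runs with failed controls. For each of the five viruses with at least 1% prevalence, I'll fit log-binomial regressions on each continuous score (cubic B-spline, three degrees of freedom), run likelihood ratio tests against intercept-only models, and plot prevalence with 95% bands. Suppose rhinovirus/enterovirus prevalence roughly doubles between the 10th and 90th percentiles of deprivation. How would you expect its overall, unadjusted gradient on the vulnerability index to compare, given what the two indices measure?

Both indices were built to describe living communities from census data. The Area Deprivation Index summarises income, education, employment and housing, while the Social Vulnerability Index, designed for disaster planning, combines similar socioeconomic measures with household composition, minority status, housing and transport. Applying them to decedents assumes that the home address reflects living circumstances. That should hold for most of yours, and bad addresses affect both scores.

The main question is whether they rank people differently enough to change the gradient. Deprivation is usually scored by block group and is sensitive to home values, whereas vulnerability is scored by tract and is broader. They can diverge in expensive cities, but nothing you describe points to that, and their shared socioeconomic core usually makes them substantially correlated. Crowding and households with children, which feature in the vulnerability index, should also favour rhinovirus.

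Medical examiner or other decedent samples have an unusual age mix, and more child deaths in poorer areas could generate part of the doubling. That would matter for a causal claim, but you are comparing unadjusted gradients in the same people, where it should push both the same way.

I also considered whether the splines are too stiff. They assume a smooth relationship, and three degrees of freedom can capture a rise, plateau or broad bend. Only a narrow spike or abrupt step would be badly represented, which is unlikely for composite scores. With roughly a few hundred positives at most, extra flexibility would mostly fit noise.

I would expect a similar upward gradient on the vulnerability index, roughly a doubling between its 10th and 90th percentiles, perhaps somewhat less. Your plan suits that comparison. Use the same percentile contrast for both and report them as descriptive associations.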